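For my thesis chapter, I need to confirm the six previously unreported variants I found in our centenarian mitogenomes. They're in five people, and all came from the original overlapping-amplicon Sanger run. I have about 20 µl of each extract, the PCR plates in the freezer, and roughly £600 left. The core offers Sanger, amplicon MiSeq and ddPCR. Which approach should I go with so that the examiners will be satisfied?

Use Sanger in both directions on fresh PCRs from the original extracts, with new primers. Resequencing the frozen plates would simply reproduce any PCR error, mix-up or nuclear copy of mtDNA (NUMT), and those are what examiners will ask about.

Before spending anything, recheck the traces and rCRS numbering, and search current MITOMAP, gnomAD and HelixMTdb, since some variants may already be reported. BLAST each variant with its flanks against the nuclear genome too. Be most suspicious of the two in one person if they share an amplicon.

Check each genome in HaploGrep as well. If unexpected or missing variants cluster in one amplicon, reamplify all of it and at least one other amplicon carrying haplogroup markers. The odd one is usually the intruder, but its variants can be real while the rest came from someone else. If the other amplicon changes, resequence that genome.

Ideally, amplify a product of several kilobases around each site, using primers outside the original amplicon and checked with Primer-BLAST, then sequence with internal primers 100 to 300 bp from the variant. Long products make NUMTs much less likely. Use a proofreading polymerase, 1 to 2 µl of extract in 25 µl and about 30 cycles, with a no-template control and a non-carrier. Optimise on spare DNA first, and set aside half of each precious extract. If the DNA is degraded, use 400 to 600 bp products with primers that mismatch the known NUMTs.

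Twelve reads plus controls, primers and enzyme should come to roughly £250 to £400, depending on your core's prices, leaving something for repeats. Check that each read also carries that person's neighbouring variants, which supports sample identity for that amplicon. A second extraction, if any material remains, is stronger still.

The exception is a variant that appears as a mixed peak. Sanger becomes unreliable below about 15 to 20% heteroplasmy, so for those I would use amplicon MiSeq on the fresh products, provided you can share a run. ddPCR needs a custom assay per variant and would probably exhaust the budget, so it only makes sense for measuring one important heteroplasmy precisely.

In the chapter, show the original and confirmatory traces beside the control, give database versions and search dates, and report any variant that fails to repeat as unconfirmed.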